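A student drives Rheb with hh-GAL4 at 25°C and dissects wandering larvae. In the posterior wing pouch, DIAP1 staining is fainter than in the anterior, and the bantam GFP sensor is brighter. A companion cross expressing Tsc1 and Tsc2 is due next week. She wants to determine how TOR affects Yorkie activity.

Write each posterior-to-anterior ratio as a Yorkie contribution, Y, multiplied by everything else. Schematically:

DIAP1 protein = Y × a

bantam activity = Y × b

Two measurements cannot fix three unknowns. Agreement normally persuades because a and b seem unlikely to fall together. But both products restrain apoptosis, and under Rheb both can decline with no detectable change in Y.

She must therefore measure Y more directly. She should take the same ratio for fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, compare it with driver-only discs, and verify that Yorkie knockdown lowers it. Falling ratios support inhibition. Steady ones assign the loss to a and b, the favored outcome, though on sparse evidence.

For the companion cross, write Y = nuclear Yorkie × its effectiveness at enhancers. Low TOR reduces phosphorylation and raises the first factor, yet cuts binding enough that output falls. The same reporters must decide. If readouts disagree, she should measure occupancy by ChIP on 150–200 discs per genotype, with IgG, unrelated-locus and knockdown controls.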